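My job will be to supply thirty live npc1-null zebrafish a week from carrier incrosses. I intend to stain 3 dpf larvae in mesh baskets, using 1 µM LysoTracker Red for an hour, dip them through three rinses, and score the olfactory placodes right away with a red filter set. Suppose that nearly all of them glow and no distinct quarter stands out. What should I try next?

My instinct would be to adjust the dose or work faster, but both leave me looking at how much stain went in. Where two kinds of animal load similarly and unload at different speeds, the gap between them opens only as the signal decays. Hurrying to preserve the signal means looking before there is much of a gap.

A dish full of glowing placodes would thus be what a successful stain looks like, with the siblings still carrying their dye. If I forced a cutoff, I would hand over normal fish labelled as mutants. If I blamed the dye lot or the parents, I would discard something that works. More dips wouldn't help, since they add only seconds.

At 3 dpf, npc1 mutants begin just slightly brighter and are recognised by staying bright. Their enlarged lysosomes are the likely reason. So the next thing to try is the same stain followed by two hours in dye-free egg water, covered, at 28.5°C. I will carry a basket of known wild types through as well, and if they still glow, I will change the water and wait longer. Then I will anesthetize small batches in 0.16 mg/ml tricaine and keep the larvae whose placodes remain strong. The microscope booking needs to start just over three hours after staining begins.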